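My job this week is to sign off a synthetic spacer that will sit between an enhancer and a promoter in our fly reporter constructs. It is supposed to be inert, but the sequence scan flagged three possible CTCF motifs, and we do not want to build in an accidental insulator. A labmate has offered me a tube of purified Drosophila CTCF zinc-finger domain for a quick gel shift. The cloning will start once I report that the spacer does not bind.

First I need to make full-length GST-CTCF and use that for the test. My whole report depends on trusting a negative, and the borrowed domain cannot give me one. The eleven fingers sometimes leave DNA unbound that the entire protein would shift, and the entire protein is what the spacer will meet in a fly. I have no reliable figure for how often this happens, so I cannot dismiss it as rare.

E. coli should give me enough active fusion. I will look for an intact product, calculated at around 120 kDa, and induce at a lower temperature if I see much breakdown. Then I will cover each motif with a 200 bp probe and try several protein amounts, starting at 0.2 µg. These complexes are big, so I will pour a 3.5% native gel and run it at 4°C.

I will sign only if all three probes stay free at every amount while a known CTCF site shifts. If one moves, and my GST and unrelated-probe controls are blank, I will mutate its motif and test again. Binding in a tube would not prove occupancy in flies, but changing the spacer now is cheap.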